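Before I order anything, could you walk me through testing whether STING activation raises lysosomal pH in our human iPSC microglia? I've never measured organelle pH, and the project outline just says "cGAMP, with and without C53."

I'd use ratiometric live imaging of dextran-loaded lysosomes. C53 blocks STING's proton channel while largely sparing TBK1 signalling, so your outline asks whether any pH rise depends on that channel. The best established leak is at the Golgi and post-Golgi vesicles, so a lysosomal change could be small or late.

Order 2'3'-cGAMP, C53, STING and GM130 (Golgi) antibodies, bafilomycin A1, nigericin, monensin, glass-bottom plates and dextran carrying both pH-sensitive fluorescein and pH-insensitive tetramethylrhodamine. Oregon Green dextran with a reference dextran gives better sensitivity below pH 5. LysoTracker is only a rough screen, because it also reflects lysosome abundance.

First, find a working dose by adding 10, 30 and 100 µM cGAMP to the medium and blotting for phospho-STING or phospho-TBK1 at two to four hours. If uptake is poor, 1 µM diABZI is a good substitute that avoids transfection, which can disturb lysosomes. Then stain STING and GM130 at 0, 30, 60, 90 and 120 minutes to find their peak overlap.

Load cells overnight with about 0.1 to 0.5 mg/mL dextran, wash, and leave for at least three hours so it reaches lysosomes. Compare vehicle, cGAMP, C53 and both, adding 10 µM C53 at that Golgi peak and matching DMSO. Added before or with cGAMP, C53 can trap STING short of the Golgi, mimicking channel block even with phospho-TBK1 intact. This may not hold in every cell type, so check both timings by staining. Include 100 nM bafilomycin for an hour as your positive control. Image at 37°C in phenol red-free medium at baseline and one, two, four and six hours, with low illumination and fixed settings.

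Finish by calibrating in high-potassium buffers spanning pH 4 to 7, containing 10 µM each of nigericin and monensin, allowing five to ten minutes per buffer. Outline lysosomes in the red channel, subtract background, and convert green/red ratios to pH. Expect roughly 4.5 to 5 at rest. A rise that delayed C53 prevents, with phospho-TBK1 preserved and STING still reaching and leaving the Golgi, supports channel involvement.

Aim for three independent differentiations, but practise with just the calibration and bafilomycin first.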